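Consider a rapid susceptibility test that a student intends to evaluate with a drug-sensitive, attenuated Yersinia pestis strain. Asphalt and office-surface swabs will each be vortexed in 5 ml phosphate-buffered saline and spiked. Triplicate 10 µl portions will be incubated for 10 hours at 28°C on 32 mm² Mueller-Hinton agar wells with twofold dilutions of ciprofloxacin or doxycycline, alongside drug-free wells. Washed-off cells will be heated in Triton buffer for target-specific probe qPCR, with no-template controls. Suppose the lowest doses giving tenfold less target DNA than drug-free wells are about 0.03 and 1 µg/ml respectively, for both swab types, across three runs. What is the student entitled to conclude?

The swab suspensions are unpurified, and Y. pestis grows slowly, so faster environmental organisms will share the wells. To distort the MIC, they would have to become dense enough to suppress the target or disrupt its detection. Each well receives only 1/500 of a swab. If a swab carries roughly 1,000 to 100,000 culturable organisms, that is about 2 to 200 cells per well. Even ten thousandfold growth in 10 hours would give at most a few million, well short of a lawn on 32 mm² of agar. The specific probe will not count their DNA. Moreover, competition would be strongest in the drug-free wells, narrowing the difference from treated wells, yet a tenfold difference appears at the same doses for two different surfaces in three runs. Overgrowth is not a credible explanation for these results.

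The student can conclude that the test reproducibly gives MICs of about 0.03 µg/ml for ciprofloxacin and 1 µg/ml for doxycycline. These are typical of sensitive Y. pestis and lie roughly eightfold and fourfold below the respective susceptible breakpoints of 0.25 and 4 µg/ml.

The method therefore correctly classifies this strain as susceptible to both drugs directly from spiked asphalt and office swabs, at the inoculum tested. It does so with a 10-hour incubation plus extraction and qPCR, without first isolating the organism.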